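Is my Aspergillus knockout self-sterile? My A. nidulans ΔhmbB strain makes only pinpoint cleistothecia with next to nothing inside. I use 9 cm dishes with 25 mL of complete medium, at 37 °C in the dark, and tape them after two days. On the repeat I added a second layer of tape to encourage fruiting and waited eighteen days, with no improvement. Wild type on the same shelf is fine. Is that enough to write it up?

What stands out is tape on an hmbB deletion. That mutant seems to need only moderate oxygen restriction, whereas wild type tolerates sealing. Removing the tape from shallow plates won't suffice either. Pour 40–45 mL per dish and leave the lids unsealed throughout. At four weeks, look along the colony edge for a few normal-sized cleistothecia and count their spores separately. Six weeks gives more spores, but virtually none alive. The evidence is thin, so grow taped and shallow unsealed plates alongside before calling anything sterile.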